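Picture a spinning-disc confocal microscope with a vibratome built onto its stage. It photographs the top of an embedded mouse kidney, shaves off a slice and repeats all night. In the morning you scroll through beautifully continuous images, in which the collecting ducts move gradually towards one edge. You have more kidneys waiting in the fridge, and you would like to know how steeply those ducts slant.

Notice that a blade passes between pictures. Whatever the optics, tiny shifts can then add up and imitate slanting ducts. The figure of a few hundred microns comes from one two-photon instrument, so measure yours. Aligning the ducts would simply straighten them, rightly or wrongly. Instead, embed your next kidney with plenty of fluorescent spheres, each several slices thick. A sphere cannot slant, so when its centre wanders, the plane has moved. Hold one plane still, solve for all other offsets together by least squares on matched centres, and subtract them. Now measure your ducts.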